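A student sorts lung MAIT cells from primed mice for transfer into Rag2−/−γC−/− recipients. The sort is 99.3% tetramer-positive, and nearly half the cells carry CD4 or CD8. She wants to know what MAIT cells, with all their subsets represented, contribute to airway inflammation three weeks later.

**Is the sort enough?**

No. Rare conventional T cells can reach roughly a tenth of the graft within two weeks.

**What should she add?**

She should inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and day 5 or 6, then stop.

**Won't that leave only double-negative MAIT cells?**

No. Carrying the target need not mean lasting loss from an expanding population. Conventional T cells disappear, while eventual MAIT frequency and subset proportions change little. Evidence is limited, so she should confirm this against untreated recipients.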